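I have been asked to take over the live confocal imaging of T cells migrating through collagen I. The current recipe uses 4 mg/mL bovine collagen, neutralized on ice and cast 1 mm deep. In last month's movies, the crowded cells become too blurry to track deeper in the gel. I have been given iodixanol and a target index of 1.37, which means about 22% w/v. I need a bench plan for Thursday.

Premixing would save me time, but even 3% iodixanol can stop collagen forming fibrils until it is removed. At 22%, I would expect liquid wells.

So I will keep it out of both the collagen and the cell suspension, and let the gels set at 37°C for 30–60 minutes. Once they hold on tilting, I will add isotonic iodixanol medium, change it twice, allow about an hour and image in it.

I don't know how existing fibrils respond, so I will first check that a soaked, cell-free gel lasts a full movie.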